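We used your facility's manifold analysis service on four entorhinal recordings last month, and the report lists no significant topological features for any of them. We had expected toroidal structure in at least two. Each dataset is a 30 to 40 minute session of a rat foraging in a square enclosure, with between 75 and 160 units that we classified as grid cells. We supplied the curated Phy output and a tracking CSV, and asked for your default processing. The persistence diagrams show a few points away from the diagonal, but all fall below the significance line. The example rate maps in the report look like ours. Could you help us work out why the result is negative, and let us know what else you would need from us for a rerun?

The likeliest cause is that each dataset mixes grid modules. Each module has its own torus, and pooling them gives a higher-dimensional shape that the analysis rarely resolves. Unless you supplied module labels, your units were probably analysed together. The matching rate maps argue against tracking or import errors, and your sessions are long enough.

I would check these in order:

1. Look for mixed modules by plotting grid spacing against orientation from the autocorrelograms. Separate clusters, typically with spacing ratios near 1.4, should be run separately.
2. Count the cells per module. Detection often becomes unreliable below roughly 60, so your largest module is the best test. Remove duplicate units and initially exclude strongly head-direction-tuned cells, which add another circular variable.
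3. If a large, clean module fails, suspect preprocessing. A good starting point is 50 ms Gaussian smoothing, speeds above 2.5 cm/s, the 15,000 most active vectors, z-scoring, six principal components and density-based downsampling to about 1,200 points with cosine distance. We should compare this with the settings in your report, especially how time points were chosen. Random sampling can hide a recorded torus, probably because quieter moments carry less reliable patterns, so if your run used it, we should repeat it with the most active vectors.
4. If two H1 bars and one H2 bar stand out but remain nonsignificant, examine the threshold. It should come from shifting each cell's spike train independently in time and repeating the whole pipeline.

For the rerun, please send module labels keyed to Phy cluster ID (or each unit's spacing and orientation), any head direction scores, the enclosure size and any periods to exclude. Tell us which two recordings you expected to be toroidal and why, and we can start with those.

If the modules prove too small, we could try persistence on the spatially binned rate maps. This reduces noise, but is weaker evidence because periodic tuning alone produces a torus. Avoid pooling cells across animals to increase numbers. For now, the negative report does not show that toroidal structure is absent.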